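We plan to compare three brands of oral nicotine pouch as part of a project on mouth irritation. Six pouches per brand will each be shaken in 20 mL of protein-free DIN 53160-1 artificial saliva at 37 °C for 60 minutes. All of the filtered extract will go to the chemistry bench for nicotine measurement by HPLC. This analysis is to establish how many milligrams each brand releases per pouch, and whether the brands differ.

The extraction fluid would need biological qualification if it were going onto cultures. In primary oral epithelial monolayers in EpiLife, 5–20% protein-free saliva causes a concentration-dependent IL-8 increase of up to roughly 15-fold despite normal viability. Such work is better done in 3D EpiOral, which has no consistent increase, with recipe, percentage and model selected from blanks for each endpoint. Here the extracts go only to a chromatograph. No cells are exposed, so ordinary analytical controls are sufficient.

1. We will prepare at least six nicotine standards spanning the expected range, in the same matrix as the diluted samples, and fit peak area against concentration.
2. We will carry saliva without a pouch through shaking and filtration to detect contamination or peaks that overlap nicotine.
3. We will process saliva spiked with low and high amounts of nicotine in the same way, and require recoveries of 90–110%.
4. We will inject samples in random order, with a check standard after every ten injections. If a check misses its nominal value by more than 5%, we will recalibrate and repeat the affected injections. Samples above the calibration range will be diluted and rerun.
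5. We will calculate milligrams released as the measured concentration in mg/mL, multiplied by the dilution factor and by 20 mL. If a tenfold dilution were to read 0.025 mg/mL, the release would be 0.025 × 10 × 20 = 5 mg.
6. We will treat each pouch as one replicate, averaging any repeat injections, and report the mean and standard deviation for each brand.
7. We will compare brands by Welch's analysis of variance, followed by Games–Howell pairwise differences with 95% confidence intervals.

All eighteen pouches will be extracted in undiluted saliva as proposed, and the brands will be compared directly on nicotine released.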